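When does a measured total leave something out?

Detergent agarose gels display protein aggregates that survive the detergent, and separate small ones badly. Two vesicle preparations can therefore look alike while carrying very different amounts of small assemblies, which show up if cross-linked beforehand.

A three-marker DNA test identifies the livestock lineage of Staphylococcus aureus CC398 found in Europe and North America. An animal lineage in China lacks that signature, so it scores as human and livestock association is undercounted.

The mechanisms differ, but each method treats one variety as the whole class.

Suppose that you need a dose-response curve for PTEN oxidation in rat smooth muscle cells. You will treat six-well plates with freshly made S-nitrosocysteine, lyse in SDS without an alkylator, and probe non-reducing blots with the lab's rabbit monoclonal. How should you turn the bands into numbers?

The antibody, like the gel or the DNA markers, decides which varieties get counted. Oxidized protein that it overlooks would make effective doses seem inactive.

S-nitrosocysteine can produce just such a form of PTEN, probably by masking the epitope, and oxidized/(oxidized + reduced) then underestimates oxidation. This is known for one common monoclonal, so measure and check as follows.

1. Divide every lysate, including untreated controls, among vehicle, 20 mM ascorbate and 20 mM DTT. Incubate for 30 minutes at 25°C in the dark.
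2. Quench in non-reducing sample buffer with 100 mM maleimide, and run matched aliquots together.
3. Normalize the reduced band to total-protein stain, never to summed PTEN.
4. From the vehicle lanes, plot percent loss relative to untreated cells.
5. Check that DTT brings every dose to the same level while ascorbate gives no recovery. This supports a disulfide, provided that your ascorbate works on a known S-nitrosothiol.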